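A hasty reader, seeing a drug lose its effect on the BRAF kinase mutant R509H, concludes that the effect requires kinase pairing, which the mutation is meant to prevent. Yet R509H also binds some inhibitors more weakly, so less drug may be bound.

Similarly, stripping calcium from Clostridioides difficile spores blocks germination, making the calcium signal look essential. Stripping probably also removes a trace needed separately as a cofactor. In each case, two losses are counted as one.

**Exercise**

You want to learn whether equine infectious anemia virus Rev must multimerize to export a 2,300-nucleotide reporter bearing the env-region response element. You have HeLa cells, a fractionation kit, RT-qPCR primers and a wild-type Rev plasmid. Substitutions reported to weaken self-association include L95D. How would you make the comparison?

**Solution**

Any mutant corresponds to R509H or to calcium removal, so ask what else it takes away. For L95D, the answer must be looked up: it disrupts nuclear localization. Like weakened drug binding, this exaggerates the requirement under test, abolishing export even where poor multimerization is tolerated.

Use L95D with a C-terminal SV40 nuclear localization signal, remembering that localization recovers only partly. Alternatively, use E109K, which localizes normally but is mild enough to miss some dependence. Verify location and self-association in your cells.

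Across several Rev doses, compare cytoplasmic, nuclear and total RNA with wild-type and no-Rev controls. Include a short Rev-dependent transcript, which should stay active, and a long one, which should suffer. A deficit clearly exceeding the short control's supports dependence for this reporter alone, because dependence tends to rise with length.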